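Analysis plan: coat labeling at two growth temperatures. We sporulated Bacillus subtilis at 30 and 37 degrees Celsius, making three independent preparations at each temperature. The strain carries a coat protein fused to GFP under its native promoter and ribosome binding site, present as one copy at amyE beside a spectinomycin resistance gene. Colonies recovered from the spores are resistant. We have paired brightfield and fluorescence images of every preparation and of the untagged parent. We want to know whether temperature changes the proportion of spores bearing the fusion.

We will score the existing images and compare the two temperatures directly. For each preparation, we will outline 300 spores in brightfield and call them positive or negative using a threshold set from the untagged parent grown at the same temperature. The labeled fraction is p = positives / n, where n is the number scored, and its standard error is sqrt(p(1 − p)/n). Independent preparations will serve as the replicates.

Dark spores would be hard to interpret if the fusion were on a replicating plasmid. That arrangement can leave many spores unlabeled even when more than 99% retain resistance, and it would call for comparison with an integrated strain. Our fusion is already a single chromosomal copy at amyE, the arrangement that tends to give dimmer but more consistent labeling. We therefore need no new strain and no adjustment for plasmid effects.

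We will report the difference in mean labeled fraction with its confidence interval, treating a reproducible difference as an effect of temperature on detectable labeling. Patterns among positive spores will be tabulated separately.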